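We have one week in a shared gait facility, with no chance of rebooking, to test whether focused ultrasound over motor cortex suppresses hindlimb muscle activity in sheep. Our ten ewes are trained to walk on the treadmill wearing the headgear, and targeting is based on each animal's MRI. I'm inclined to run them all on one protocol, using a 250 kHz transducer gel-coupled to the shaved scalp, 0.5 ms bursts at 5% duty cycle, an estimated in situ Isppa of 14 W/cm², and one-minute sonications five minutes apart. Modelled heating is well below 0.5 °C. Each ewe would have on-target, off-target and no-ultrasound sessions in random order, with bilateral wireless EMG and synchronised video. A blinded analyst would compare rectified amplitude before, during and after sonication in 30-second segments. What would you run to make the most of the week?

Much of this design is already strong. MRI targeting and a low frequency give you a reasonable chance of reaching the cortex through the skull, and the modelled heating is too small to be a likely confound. Those points do not tell us whether an awake ewe will keep walking calmly once the beam is on. Has anything tested that? Training covers the headgear, and the scalp receives the beam before the skull weakens it, so she might feel something. The severity cannot be calculated and has to be judged from the limited experimental evidence in awake sheep. At about 14 W/cm² with this pulsing, most shake their heads or move suddenly, even when acclimated. Scalp sensation is a plausible but unconfirmed cause. Such movement could swamp an EMG decrease of a few percent in both ultrasound conditions.

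Begin by giving each ewe about ten seconds of sonication, lowering the intensity and retesting until she stays undisturbed. Expect many to end near 5 W/cm², and an occasional animal much lower. Record that intensity and use it for both her on-target and off-target sessions. Then run the randomised, blinded comparison, looking for a reversible contralateral decrease to establish whether the tolerated dose works.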